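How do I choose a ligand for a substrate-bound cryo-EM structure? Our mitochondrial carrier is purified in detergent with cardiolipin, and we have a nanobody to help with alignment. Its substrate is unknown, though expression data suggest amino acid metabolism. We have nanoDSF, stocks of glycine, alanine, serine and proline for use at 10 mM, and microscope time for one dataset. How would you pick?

Best answer: It is tempting to take the best stabilizer, but you need a compound in a particular site, and a melting temperature describes the whole protein. Some additives raise it across proteins that recognize quite different things. When the real ligand is missing from a shortlist, one of these can win by default.

Your shortlist is short and chemically narrow, so that could easily happen. You might spend your only dataset on an empty site, or be tempted to model an amino acid into ambiguous density.

Glycine and alanine, in particular, can nonspecifically raise a detergent-purified mitochondrial carrier's melting temperature by around 0.5–1°C at 10 mM. The cause is unknown. A repeatable response to both, with none to proline, would still not establish recognition. Nor would a bigger response at a higher dose.

Before making grids, obtain several carriers with unrelated substrates, such as those for phosphate, dicarboxylates and ADP/ATP. Melt them alongside yours with each hit at 10 and 50 mM, matching buffer, detergent and lipid. Calculate shifts from each protein's own baseline, with errors from independent preparations. Choose a compound that stabilizes yours and leaves the rest within error, or that shifts yours well above them, and check it in liposomes before calling it a substrate. If none qualifies, widen the shortlist before using the microscope.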